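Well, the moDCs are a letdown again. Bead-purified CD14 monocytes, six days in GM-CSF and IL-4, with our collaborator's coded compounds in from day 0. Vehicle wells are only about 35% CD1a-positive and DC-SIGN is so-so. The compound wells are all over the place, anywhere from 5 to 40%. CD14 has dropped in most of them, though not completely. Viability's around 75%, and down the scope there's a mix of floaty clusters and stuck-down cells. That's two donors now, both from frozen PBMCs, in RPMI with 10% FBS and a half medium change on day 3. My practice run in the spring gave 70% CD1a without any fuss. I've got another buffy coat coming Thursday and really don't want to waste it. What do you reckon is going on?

My best bet is that the serum or cytokines have changed since spring. The vehicle wells are poor in two donors, so I wouldn't interpret the compounds yet. These are the suspects, in order.

- A different FBS lot could do it, because serum lipids strongly influence CD1a. Use the spring lot if any survives.
- Weak IL-4 fits the middling DC-SIGN, lingering CD14 and stuck cells. Use fresh aliquots of both cytokines, around 50 ng/mL IL-4 and 50 to 100 ng/mL GM-CSF, and replenish for the full well volume on day 3.
- The vehicle may be interfering, especially if your practice run had none. Keep DMSO at 0.1% or less and matched throughout.
- Freezing may be contributing to that 75% viability. Isolate from Thursday's buffy coat fresh, check for at least 90% CD14 purity, and seed at about a million per mL.

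Before Thursday, compare your spring notes for lots, aliquot ages, solvent and fresh versus frozen cells. Then use part of the prep to cross current versus spring (or another) FBS with old versus new cytokines, each with and without vehicle. That's eight conditions, or 8 million monocytes for duplicate 0.5 mL wells. If CD1a alone recovers with serum, blame the lot. If DC-SIGN rises and CD14 disappears with new cytokines, blame those. If everything works, freezing or donor variation becomes likeliest.

You should have enough cells to run the compounds alongside in your best-guess condition, but if they're scarce, hold them until the controls work. Freeze the spare cells either way, so you can test freezing in the same donor.

At harvest, collect the stuck cells with cold PBS and EDTA too, and gate on live cells, since uneven recovery could explain some of the compound scatter. Some donors simply give low CD1a, so if it stays low but the cells are uniformly DC-SIGN-high and CD14-low, use them and compare each compound with that donor's vehicle.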